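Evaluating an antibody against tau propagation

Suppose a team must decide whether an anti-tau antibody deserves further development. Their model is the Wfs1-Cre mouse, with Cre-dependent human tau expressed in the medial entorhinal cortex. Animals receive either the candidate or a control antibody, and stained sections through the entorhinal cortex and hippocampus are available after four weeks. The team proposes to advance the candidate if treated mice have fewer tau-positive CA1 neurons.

A low CA1 count can indicate protection only if the groups would otherwise have sent tau to the same place. Sharing a Cre driver does not ensure this. At AP −4.85 and ML +3.45 mm from bregma, injection at DV −3.3 mm produces CA1-selective spread, while DV −3.7 mm produces dentate spread with weaker CA1 labeling. Slightly deeper surgery in the treated group could therefore make a useless antibody look effective.

The experiment should specify the dorsal site, using 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. Since the depth effect has limited support and no known sharp boundary, each laboratory should calibrate it. Inject a Cre-dependent reporter at each depth, stain for Wfs1 and reelin, and follow the axons to CA1 stratum lacunosum or the dentate molecular layer. A different age, volume or serotype requires fresh calibration.

Before estimating efficacy, locate each injection's center and ventral limit with treatment and hippocampal results concealed. Compare candidate with control among dorsal placements, and report ventral placements separately.

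Quantify both destinations across serial sagittal sections about 0.9 to 3.2 mm from the midline. A soma is positive when its human tau signal is at least double that of negative neurons in the same image. Density is the count divided by subfield area. Each mouse's CA1 density minus dentate density should, in controls, be positive after dorsal injection and probably negative after ventral injection.

The endpoint must also represent transferred protein. Check that tau is mainly entorhinal at one week, and use in situ hybridization to detect vector expression in CA1, which itself expresses Wfs1. Somatic tau in the Wfs1-negative dentate supports transfer.

Reduced CA1 tau among comparable dorsal placements then favors advancing the antibody. Low CA1 tau alongside dentate labeling and deeper placement may simply reflect the surgery.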